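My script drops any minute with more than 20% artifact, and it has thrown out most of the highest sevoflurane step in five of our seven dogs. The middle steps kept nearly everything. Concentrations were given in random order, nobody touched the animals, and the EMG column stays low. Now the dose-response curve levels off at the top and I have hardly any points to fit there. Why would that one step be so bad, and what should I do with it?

My best bet is that the top step produced burst suppression and your script is discarding it as artifact. In dogs, SedLine sometimes flags heavily suppressed EEG without any movement, possibly because background noise dominates the flat trace. In a script, suppressed stretches can trip a flatline or low-variance rule, while bursts can trip amplitude or slope limits. That fits a loss that follows concentration despite random order and low EMG. It could also explain the plateau, because the surviving minutes may be the least suppressed.

Open the raw EEG for a few rejected minutes per dog alongside the ECG, check impedances, and tabulate which rule fired. Look at the other two dogs as well, since low artifact doesn't rule out heavy suppression. These are the patterns to look for, likeliest first:

- Near-flat stretches alternating with bursts indicate suppression, so keep them. If the flag comes from the monitor itself, reanalyze the raw export.
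- Small deflections locked to the heartbeat or ventilator are contamination exposed by a quiet EEG. Mask or subtract them, since the underlying suppression is still real.
- Sharp spikes unrelated to either may be epileptiform activity, which deep sevoflurane can produce. Score these separately.

Then change the script to detect suppression before rejecting artifact. A usual starting definition is amplitude within about 5 µV of baseline for at least 0.5 seconds, adjusted for your noise floor. Reserve rejection for clipping, dropouts and clear electrode faults, and remove short segments of about two seconds instead of whole minutes. Check it against some hand-scored minutes, blind to concentration, and rerun every step with the same rules. Report the data lost per step, and compare results with and without exclusion.

Refit with dog as a random effect, and plot suppression ratio (100 × suppressed time / total time) alongside your current measure. Spectral edge and median frequency become unreliable during suppression, so they may level off even with the data restored. Check blood pressure, temperature and CO2 too, since marked hypotension or cooling can deepen suppression.

If you have no raw EEG, use the monitor's logged suppression ratio from before your filter. Failing that, fit only the lower steps and report the loss at the top. I wouldn't quote a maximum effect or EC50 from the present curve.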